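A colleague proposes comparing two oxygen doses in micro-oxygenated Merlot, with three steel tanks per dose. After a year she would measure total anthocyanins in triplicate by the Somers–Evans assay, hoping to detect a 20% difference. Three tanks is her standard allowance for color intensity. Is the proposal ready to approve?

Anthocyanins need their own tank count. In low-anthocyanin Touriga Franca aged a year in new French oak, their Somers–Evans between-barrel CV (standard deviation/mean) is roughly 30–50%, about tenfold that of color intensity. Whether tanks share this is unsettled, but such scatter would swamp her difference despite triplicates.

She should first sample five or six matched, aged tanks twice, assay the draws on separate days, and run liquid chromatography alongside. If draws agree and only Somers–Evans scatters, she should try chromatography first. Approve roughly 2 × (2.8 × CV/20)² tanks per dose, using her chosen assay's percentage CV.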